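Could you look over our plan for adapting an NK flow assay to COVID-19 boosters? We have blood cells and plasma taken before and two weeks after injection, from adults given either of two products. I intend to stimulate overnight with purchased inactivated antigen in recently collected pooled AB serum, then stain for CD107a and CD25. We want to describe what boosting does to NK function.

Test that serum for IgG against your antigen first, because it is very likely positive. In influenza assays, such antibody supports both your markers at baseline, leaving little change after vaccination. CD25 there needs IgG and type I interferon, but not detectably IL-2.

1. Add IFN-γ as your main measure of cellular change.
2. Divide one serum lot, deplete one part with protein G, and verify removal by ELISA.
3. Culture both visits for 18 hours in each serum at 10%, with and without antigen. Subtract controls, then subtract baseline from week two within each medium.
4. Report by cytomegalovirus serostatus, as carriers may gain little IFN-γ.
5. Measure the antibody effect separately. Give identical baseline cells antigen plus either pre- or post-booster plasma for six hours, and compare CD107a for each product.

Even for influenza, laboratories disagree, and plasma taken after injection has both raised and lowered CD107a. Establish the direction for your antigen, and check that IFN-γ survives depletion but falls with anti-IL-2 against an isotype control.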